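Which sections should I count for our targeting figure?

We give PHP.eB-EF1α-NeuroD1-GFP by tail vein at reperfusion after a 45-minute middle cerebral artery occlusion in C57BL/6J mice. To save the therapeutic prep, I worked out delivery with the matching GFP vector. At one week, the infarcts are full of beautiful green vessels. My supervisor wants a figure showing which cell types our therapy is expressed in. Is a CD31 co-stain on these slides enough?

Accepted answer

Those slides can only tell you where the GFP vector is expressed. PHP.eB enters through endothelium, which both stroke and cargo can alter. With a design like yours, expect endothelium to make up roughly half of green cells at one week with GFP alone, but nearer one in a hundred with NeuroD1, where neurons dominate. Your figure could name the wrong cell type.

1. Spend some of the therapeutic prep. This matters more than everything below. Inject it after the same occlusion, at your treatment dose, route and time, alongside stroke and healthy GFP-only groups. Since NeuroD1 might change cell identity, add independent lineage tracing while keeping the cargo in.
2. Harvest around days 3 and 7 and at your endpoint. Endothelial and astrocytic expression may be gone by a late harvest.
3. Stain GFP with CD31, NeuN, GFAP, Iba1, Olig2 and NeuroD1. Include the capsid receptor Ly6A, though its link to the shift is only correlational.
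4. Score core, peri-infarct and contralateral tissue separately. Give cells per area as well as percentages, because a smaller infarct changes what you sample.
5. If you later sort cells, use each vector's own numbers: mice per pool = cells needed / (GFP-positive cells recovered per mouse × target fraction). Confirm recovery by cytometry. Green endothelium will probably be so scarce with NeuroD1 that sorting on CD31 regardless of GFP is more practical.
6. Test dark populations for NeuroD1 RNA and vector genomes before calling them negative. Vessels with little GFP can still carry the transcript and respond to it.

Avoid comparing total green pools between vectors, since that mixes treatment effects with cell type. Also, counts won't tell you whether barrier crossing, silencing, weaker expression or cell loss explains a difference. My rough proportions rest on limited evidence from one design, so let your own NeuroD1 animals supply the figure.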